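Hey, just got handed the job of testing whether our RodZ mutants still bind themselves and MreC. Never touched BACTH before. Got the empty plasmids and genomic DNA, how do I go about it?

You'll fuse the proteins to the T18 and T25 halves of adenylate cyclase, and binding will turn a cya reporter strain blue on X-gal. Use pUT18C and pKT25, which tag the N terminus, since that end of both RodZ and MreC is cytoplasmic. You'll also need BTH101 cells and the zip control plasmids.

- Amplify full-length rodZ and mreC, clone each in frame into both vectors in XL1-Blue, and sequence them.
- Confirm that the wild-type pairs work, then introduce your rodZ mutations by site-directed mutagenesis.
- Cotransform BTH101 to test each mutant against itself and against MreC, with the tags both ways round. Include wild type, zip and empty-vector controls, ideally plus an unrelated membrane protein.
- Grow three colonies per pair and spot 3 µl on LB with ampicillin (100 µg/ml), kanamycin (50 µg/ml), X-gal (40 µg/ml) and 0.5 mM IPTG. Photograph after 24 and 48 hours at 30 °C.

Allow about three weeks, and use an ONPG assay if you need numbers. Excess RodZ can upset cell shape, so reduce the IPTG if growth is poor.

A mutant that loses one partner but keeps the other is your most convincing result. One that loses both needs a blot, as it may just be unstable.

Full-length fusions can stay blue despite weakened self-binding. If periplasmic mutants look normal, repeat the self test with just the periplasmic region, without the membrane helix or a signal peptide, so it stays in the cytoplasm. RodZ's domain may not self-associate alone, so check wild type first.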